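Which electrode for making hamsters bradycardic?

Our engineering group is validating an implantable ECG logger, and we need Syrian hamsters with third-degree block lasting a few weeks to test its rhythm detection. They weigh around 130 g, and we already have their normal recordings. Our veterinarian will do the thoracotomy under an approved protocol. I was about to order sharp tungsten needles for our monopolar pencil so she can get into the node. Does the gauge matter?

Best answer: Swap the sharp point for a narrow, polished, blunt one, and keep it outside the muscle. Embedded needles grab tissue once powered, then tear the heart as you pull back. In rats this can kill over half the animals, and going wider does not cure it. Burning from the surface is enough for persistent block in that species.

The recipe for a 200 g rat is:

1. Round off a 0.8 mm wire until completely smooth.
2. Push back the right auricle with a pointed swab.
3. Seat the wire lightly on the myocardium separating the fat pad from the aorta. It must miss the aorta, which is why 2 mm tips are usually deadly.
4. Give 3 seconds of coagulation at 25 W.
5. Wait a minute, and repeat once if AV dissociation is absent.

Labs disagree about what works best, and these numbers are not established for hamsters. Have your veterinarian check clearance postmortem, then pilot width and power, confirming block on a separate ECG through week four.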